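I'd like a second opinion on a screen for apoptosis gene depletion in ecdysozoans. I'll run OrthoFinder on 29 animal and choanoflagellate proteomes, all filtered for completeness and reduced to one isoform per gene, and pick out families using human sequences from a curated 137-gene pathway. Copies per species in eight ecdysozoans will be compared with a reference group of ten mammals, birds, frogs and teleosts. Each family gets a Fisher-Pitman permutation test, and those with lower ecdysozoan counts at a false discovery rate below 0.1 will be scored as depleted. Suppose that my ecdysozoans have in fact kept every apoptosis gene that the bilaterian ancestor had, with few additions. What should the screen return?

At face value, ecdysozoans that have lost nothing should give no depleted families, apart from an occasional chance hit.

That expectation requires your reference group to represent the ancestral copy number, and it does not. All ten species are vertebrates, which share two rounds of whole-genome duplication, with a further round in teleosts. Caspases, Bcl-2 proteins, and TNF ligands and receptors have also expanded in vertebrates. OrthoFinder will often group these paralogues together, so a family can have one copy in the bilaterian ancestor, one in each ecdysozoan and two to four in each vertebrate. Families that arose in vertebrates will show ecdysozoan zeros.

Such consistent differences are easily detected with eight species against ten. Complete separation gives a one-sided permutation p-value of about 1 in 44,000. Completeness and isoform filters cannot remove real paralogues, and FDR control cannot help because the counts really do differ. The error lies in reading that difference as loss.

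To test for loss, add lophotrochozoans, invertebrate deuterostomes such as amphioxus and sea urchin, and cnidarian outgroups, then reconcile gene trees with the species tree to place gains and losses on branches.

As designed, the screen should score many families as depleted even though your ecdysozoans have lost nothing, largely because of vertebrate gains.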